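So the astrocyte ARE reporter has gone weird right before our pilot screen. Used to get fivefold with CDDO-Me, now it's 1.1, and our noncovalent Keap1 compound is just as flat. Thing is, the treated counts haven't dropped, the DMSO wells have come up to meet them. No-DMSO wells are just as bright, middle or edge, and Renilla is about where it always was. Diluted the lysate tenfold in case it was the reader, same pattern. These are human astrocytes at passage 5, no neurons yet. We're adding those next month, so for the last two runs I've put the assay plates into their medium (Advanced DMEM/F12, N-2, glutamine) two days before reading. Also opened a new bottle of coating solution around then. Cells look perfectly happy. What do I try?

Try the old medium first, because Advanced DMEM/F12 with N-2 can switch Nrf2 on in human astrocytes, leaving both covalent and noncovalent Keap1 compounds nothing to add. Higher controls with unchanged treated counts and steady Renilla fit a reporter at its biological ceiling, and you've already excluded DMSO, edge effects and reader saturation. The coating is the runner-up.

One plate should settle it. Cross old and new medium with old and new coating (or another lot if the old bottle is gone), each with DMSO and CDDO-Me in at least four wells. Keep your usual density and two-day timing, and compare raw firefly and Renilla as well as fold induction. If the brightness follows the coating, replace that bottle.

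Use the spare wells to try other bases, since the responsible ingredient is unknown and N-2 or serum loss is unlikely to explain it. Start with Neurobasal plus B-27 and glutamine, which tends to leave room for induction. Include plain DMEM/F12 with N-2 and glutamine, which should keep the baseline low, though drug responses in it are less certain. Also try switching only at dosing and reading 6 to 8 hours later, which gives the baseline less time to climb.

Take whichever condition gets you closest to fivefold and confirm that NQO1 or GCLM mRNA is low in its controls. Then run a full plate of DMSO and CDDO-Me, aiming for a Z-prime of about 0.5 or better. Check the noncovalent compound too, since albumin and thiols in the medium can affect the two classes differently.

If time is tight, run the pilot in the original medium once you've confirmed the window is back. Do settle the coculture medium before next month, though, because astrocytes with Nrf2 already on could protect the neurons in your control wells and hide any benefit from your hits. A fix in astrocytes alone may not carry over, so confirm neuronal differentiation and induction in the coculture itself.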